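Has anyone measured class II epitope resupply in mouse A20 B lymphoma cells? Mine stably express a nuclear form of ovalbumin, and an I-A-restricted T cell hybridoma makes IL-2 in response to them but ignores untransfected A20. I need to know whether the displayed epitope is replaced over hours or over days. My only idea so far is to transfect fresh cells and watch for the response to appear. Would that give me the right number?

Probably not, because newly transfected cells must first accumulate antigen. For a stable nuclear protein, that can delay class II presentation by days.

Try acid stripping your established line. People often assume this works only for class I, but a prolonged, cold exposure can clear class II recognition too. That rests on a few epitopes in human lymphoblastoid cells, so mouse I-A needs a pilot.

After a PBS wash, suspend the cells gently in 0.131 M citric acid with 0.066 M Na2HPO4 at pH 3.1, and **leave them on ice for 20 minutes**. Neutralise in excess complete medium and wash well. Recognition of an immediately fixed aliquot should be close to background, while peptide pulsing should restore it. Check survival in culture too, and adjust the exposure if any test fails.

Then reculture, sampling over hours and days. Fix with 1% paraformaldehyde and quench with 0.2 M glycine, each for 10 minutes, and wash, so that resupply cannot continue overnight. Keeping IL-2 responses below saturation, follow (stripped − untransfected)/(unstripped − untransfected) over time.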